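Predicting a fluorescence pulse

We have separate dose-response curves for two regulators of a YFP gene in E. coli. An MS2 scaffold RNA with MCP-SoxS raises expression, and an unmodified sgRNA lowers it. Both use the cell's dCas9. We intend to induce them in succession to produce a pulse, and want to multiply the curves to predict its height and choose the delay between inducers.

Two different guide scaffolds share one protein, so the curves may not multiply. With free dCas9 D, free guides A and R, and affinities Ka and Kr, the complexes equal D·Ka·A and D·Kr·R. The activating fraction is therefore Ka·A/(1 + Ka·A + Kr·R). Plain sgRNA apparently has Kr far above Ka, so even leak could flatten your pulse. Bring the affinities together by giving both guides the same MS2 scaffold, which still represses downstream despite recruiting SoxS, then remeasure. Findings vary across labs, so confirm repression and check that a targetless repressor leaves activation intact.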